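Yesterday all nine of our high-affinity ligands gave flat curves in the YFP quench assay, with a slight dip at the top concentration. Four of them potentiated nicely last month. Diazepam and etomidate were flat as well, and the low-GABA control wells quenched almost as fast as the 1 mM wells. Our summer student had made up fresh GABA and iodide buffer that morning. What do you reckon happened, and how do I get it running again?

Most likely your low GABA was far too concentrated, through a stock or dilution error such as confusing mM with µM. Receptors that are already almost fully activated leave no room for potentiation, which explains the fast controls and the failure of both diazepam and etomidate. The slight dip is probably a solvent effect or weak inhibition that shows up at that ceiling.

The next possibility is GABA in the iodide buffer, from a shared tip, reservoir or mislabelled bottle. Less likely, the quench no longer depends on GABA, because the iodide is much too concentrated or the cells are leaky.

One plate should separate these. Remake both solutions yourself, then run yesterday's GABA and yours in each iodide buffer, from about 10 nM to 1 mM in half-log steps. Include yesterday's low-GABA working solution if any remains, plus wells without GABA, with and without 100 µM picrotoxin.

If yesterday's GABA gives a left-shifted curve in both buffers, discard that stock. If the curves match but the working solution quenches too fast, the dilution was wrong. Fast quenching in yesterday's buffer alone means it needs replacing: block by picrotoxin points to GABA contamination, while little block suggests a recipe error. If both buffers quench quickly without GABA, flush the dispenser lines, then thaw fresh cells if it persists. Go through the weights and calculations with your student too, as that may find it in five minutes.

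To restart, take the EC10 to EC20 from the new curve, allowing for dilution in the well. Confirm that 1 µM diazepam and about 3 µM etomidate clearly potentiate, then repeat all nine ligands with matched DMSO, since yesterday's results cannot count as negatives. Follow up the dip only if it returns.

Freeze single-use aliquots of the validated GABA, and accept future plates only when low GABA gives roughly 10 to 30% of the maximal background-subtracted quench rate.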